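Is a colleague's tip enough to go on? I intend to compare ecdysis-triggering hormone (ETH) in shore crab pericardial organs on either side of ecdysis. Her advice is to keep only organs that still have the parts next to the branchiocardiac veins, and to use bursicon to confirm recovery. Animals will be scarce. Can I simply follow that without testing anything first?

No, run one check. ETH is packed mostly beside those veins, and incomplete organs can give far less, so screening by anatomy is the right first move, although loss of those parts is only the probable cause. Bursicon is widespread and might miss that loss. In three to five intermolt crabs, assay both peptides in one whole organ and in its partner's separated vein regions and remainder. See whether the pieces add up, and keep bursicon only if it follows ETH. Claim depletion only with organs verified whole at both stages.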